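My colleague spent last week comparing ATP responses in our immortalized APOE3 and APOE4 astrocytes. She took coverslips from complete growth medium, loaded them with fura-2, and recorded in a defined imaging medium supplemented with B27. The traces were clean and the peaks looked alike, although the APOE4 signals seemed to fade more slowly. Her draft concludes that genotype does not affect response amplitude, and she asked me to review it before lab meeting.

Most of us would first add replicates or try another ATP concentration. Neither addresses the likeliest cause, which is that the cells left serum before they were measured. A few minutes of withdrawal is enough to raise APOE3 amplitudes to those of APOE4, concealing a gap of two- to threefold. B27 does not prevent this. Slower APOE4 decay survives withdrawal, which fits her traces.

I recommend holding the conclusion and recording again in buffered DMEM with 10% FBS. The same serum lot should be in the post-loading washes, the 20-30 minute de-esterification, the perfusate and the 100 µM ATP. Her existing data should be labeled as serum-free.

She should also include a deliberate five-minute switch to lipoprotein-deficient serum, with and without a five-minute return to complete serum. With three or more passages, she can test whether the genotype effect on the F340/F380 rise depends on medium. These controls matter because the effect has little support beyond one pair of lines. If APOE3 alone rises reversibly, and does so with a second lot, the draft needs rewriting.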